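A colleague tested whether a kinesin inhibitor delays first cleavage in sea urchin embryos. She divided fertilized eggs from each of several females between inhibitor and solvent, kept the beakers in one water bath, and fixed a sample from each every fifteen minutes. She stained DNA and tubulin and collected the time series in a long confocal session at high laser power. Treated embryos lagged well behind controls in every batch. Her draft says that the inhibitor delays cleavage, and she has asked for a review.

A hasty verdict would put the lag down to the long laser exposure and send her back for controls she does not need. That objection has force when living cells are filmed. A drug can lower their tolerance of light or chamber conditions, so that they stall while identically filmed controls divide. Both groups must then be scored without filming before the drug is held responsible.

Her embryos, however, developed in beakers and were fixed before they reached the confocal. Each time point is a separate sample, and no amount of light could alter whether those embryos had already cleaved. The direct comparison with solvent controls is sound.

She should finish in the normal way. That means scoring coded images, plotting the fraction cleaved against time since fertilization, and reading off when half the embryos in each beaker had cleaved. She can then subtract the control time from the treated time for each female and report the mean delay with its confidence interval, treating females as the replicates. Her conclusion can stand.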